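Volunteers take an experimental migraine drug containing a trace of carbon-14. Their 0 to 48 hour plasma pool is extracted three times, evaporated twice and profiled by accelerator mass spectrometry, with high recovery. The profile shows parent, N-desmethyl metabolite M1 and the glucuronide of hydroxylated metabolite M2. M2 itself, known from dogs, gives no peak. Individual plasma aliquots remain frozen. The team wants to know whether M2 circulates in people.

Question 1. Does high recovery show that M2 is absent?

No. Recovery follows carbon-14, whichever molecule carries it. M2 could decompose to M1 during the long preparation and hide within a peak everyone expected. Its glucuronide is a reason to search, although it is no proof that M2 circulates.

Question 2. What experiment should precede the final metabolite list?

Thaw untouched aliquots spanning 48 hours, perform one cold protein precipitation without evaporation, and promptly run high-resolution LC-MS next to the processed extract. Seek M2 at parent plus 15.995 Da and M1 at parent minus 14.016 Da, checking retention and fragments. Compare their signals relative to parent. Test conversion by spiking M2 into blank plasma and applying both preparations. Direct testing matters because the precedent is only one drug.

Question 3. How should M2 be reported if only the fresh aliquots contain it?

It is circulating but unquantified, and the M1 radioactivity may represent M1 plus M2. Because compounds respond differently in LC-MS, measuring M2 requires a calibrated assay that controls its stability.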